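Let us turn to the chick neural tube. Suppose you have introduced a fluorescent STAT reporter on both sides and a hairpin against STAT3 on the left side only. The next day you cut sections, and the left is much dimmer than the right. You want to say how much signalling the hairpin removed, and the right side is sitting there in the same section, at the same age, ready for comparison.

Before dividing left by right, ask what the left side is now secreting. In the fly wing disc, JAK/STAT holds down expression of its own ligand, Unpaired. Deplete Stat92E or the receptor Domeless anteriorly, and extra ligand drives the posterior above normal, enough to produce misplaced wing tissue. Block the pathway with a truncated receptor that traps Unpaired, and the neighbours escape that effect. Your choice of tool decides what the untreated cells receive.

We cannot assume that a chick has the same feedback, so we check. Prepare separate embryos with a control hairpin, correct for reporter delivery with a constitutive marker, and compare left with left and right with right. Then use in situ hybridization to see whether candidate ligands rise on the depleted side.

If ligand and right-side activity both increase, your original comparison exaggerated the knockdown. Report each side against the control embryos, and test a ligand-binding, signalling-dead receptor as an alternative inhibitor. If the right side matches the controls, you have grounds to use it as your reference.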